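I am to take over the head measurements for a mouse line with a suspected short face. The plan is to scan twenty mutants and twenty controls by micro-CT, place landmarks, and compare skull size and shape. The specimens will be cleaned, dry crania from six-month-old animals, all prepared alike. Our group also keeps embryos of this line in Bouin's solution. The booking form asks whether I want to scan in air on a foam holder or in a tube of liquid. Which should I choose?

Mouse heads, scanning in air and a subtle shape difference make me stop and think about preparation. When does that combination cause trouble?

It does so with soft, unossified embryonic heads. Formaldehyde followed by Bouin's can leave those about a quarter smaller in linear terms, and even a head that keeps its size in a formaldehyde–glutaraldehyde mixture can be distorted after a scan in air. If I were scanning embryos, I would use 4% formaldehyde with 5% glutaraldehyde and compare them with their fresh state, particularly as labs do not all see the same changes.

But my animals are six months old, and my landmarks will lie on cleaned, mineralised bone. There is no soft embryonic tissue here to shrink or deform. The embryos in Bouin's contribute nothing to these measurements. I have no use for a special fixative or a shrinkage factor, and applying one would only inflate the skulls.

That leaves an ordinary practical choice. Bone stands out clearly against air, and a dry cranium holds its own shape. Liquid would add attenuation, trap bubbles and wet the specimens for no benefit.

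My steps are therefore simple. First, I will inspect the crania for breaks and code them to hide genotype. Second, I will confirm the scanner's distance calibration. Third, I will seat each cranium in foam so that it cannot move, and scan the two groups in mixed order at one voxel size. Fourth, I will build all the surfaces with the same threshold rule and place the landmarks, repeating a few specimens to estimate my error. Finally, I will compare centroid sizes, and then compare shapes after removing position, orientation and scale, allowing for sex in both analyses.

I will book the scans in air on foam and use the dimensions as they come.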